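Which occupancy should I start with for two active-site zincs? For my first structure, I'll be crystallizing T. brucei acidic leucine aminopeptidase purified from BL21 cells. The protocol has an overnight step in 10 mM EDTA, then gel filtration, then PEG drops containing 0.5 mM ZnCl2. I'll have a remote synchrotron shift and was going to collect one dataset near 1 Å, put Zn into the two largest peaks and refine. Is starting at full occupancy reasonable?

Check the element before you worry about occupancy. Your protein can go through that sort of protocol and still carry what is most likely manganese at both sites. It also gives anomalous peaks near 1 Å, and refining zinc at a reduced occupancy could simply hide the mistake.

Ask your local contact for two X-ray fluorescence spectra at 0.98 Å, one from the crystal and one from a loop of drop solution. If Zn (8.64 keV) stands above the blank and no other transition metal shows, go ahead with zinc at strong, geometrically sensible anomalous peaks.

If you see Mn (5.90 keV) or another metal, or no excess Zn, shoot the same crystal at both 0.98 and 1.305 Å. Keep Friedel mates separate and make anomalous maps with your refined phases and identical resolution limits. Given comparable data, zinc shrinks to about 20% at 1.305 Å and manganese reaches about 150%. Several other metals also grow, so you need the spectrum to name it.

Extra EDTA may not help, since it is unsettled whether the manganese survives from the cells or arrives later. Build the element your measurements support, then refine its occupancy.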